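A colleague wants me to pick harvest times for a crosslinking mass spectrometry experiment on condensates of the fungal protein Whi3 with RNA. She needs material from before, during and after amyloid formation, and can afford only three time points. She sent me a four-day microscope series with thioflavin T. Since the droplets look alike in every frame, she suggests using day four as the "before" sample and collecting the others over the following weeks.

A series like hers arises because thioflavin T lights up even in newly made condensates, probably through restricted rotation, and their appearance need not change as fibrils accumulate. Day four might therefore already be "after," leaving us with three late samples. I don't know whether Whi3 behaves this way, so I must measure its kinetics before choosing dates.

My pilot will track bulk fluorescence from mixing, under her exact buffer, temperature and agitation, with 10 µM dye and quarter-hourly readings at 440/485 nm. I will remove the signal of RNA plus dye, then express any sustained increase as a fraction of the span between fresh condensates and the plateau. The time at one half, checked across separate preparations, becomes her "during" harvest. "Before" goes just after mixing, and "after" goes well onto the plateau. If the curve stays flat, I cannot schedule from it and will need an electron microscopy time course.

Either way, negative-stain grids should show unbranched fibrils late and none early before she spends her budget. I must also tell her that half the signal need not mean half the protein.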